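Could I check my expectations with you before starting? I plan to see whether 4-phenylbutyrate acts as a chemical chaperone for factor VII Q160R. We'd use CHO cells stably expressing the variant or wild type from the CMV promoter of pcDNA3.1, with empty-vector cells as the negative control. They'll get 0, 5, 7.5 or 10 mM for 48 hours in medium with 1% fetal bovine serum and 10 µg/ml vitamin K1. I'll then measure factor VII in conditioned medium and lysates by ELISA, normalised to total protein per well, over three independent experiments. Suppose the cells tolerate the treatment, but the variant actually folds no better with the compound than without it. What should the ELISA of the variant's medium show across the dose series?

Let's follow factor VII from the gene to the ELISA well. What reaches the medium depends on how much is made, what fraction escapes the endoplasmic reticulum, and how much survives until collection. We have fixed folding, but have we fixed synthesis?

At millimolar concentrations, 4-phenylbutyrate inhibits histone deacetylases, and butyrate-type compounds commonly increase expression from integrated CMV promoters in CHO cells. Our 5 to 10 mM for 48 hours is well suited to doing that. More messenger RNA sends more variant into the endoplasmic reticulum. Most may still be retained or degraded, but the same small fraction escaping from a larger supply gives us more in the medium. Even a doubling would look like rescue, and a rough expectation of twofold to severalfold is plausible, depending on the clone. Empty-vector cells cannot reveal this because they have no factor VII transgene to induce.

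Next, the secreted protein accumulates, and we measure antigen whether or not it is active. We then divide by total protein. The compound can slow growth without killing cells, but normalisation only roughly corrects for cell mass and does nothing to remove increased transcription per cell. The lysate shows us what stayed behind, while missing whatever was already degraded.

We should therefore expect the variant's medium ELISA to rise above the untreated value, probably with dose and perhaps levelling off at the top, even with no improvement in folding. Wild-type secretion and lysate levels will probably rise too. To distinguish rescue from extra production, we should measure factor VII messenger RNA at each dose and compare medium-to-lysate ratios for variant and wild type. A larger fold increase for the variant is not enough, since the two lines may induce differently. A pulse-chase showing that a greater fraction of newly made variant is secreted, supported by activity per unit antigen, would be much better evidence of chaperone action.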